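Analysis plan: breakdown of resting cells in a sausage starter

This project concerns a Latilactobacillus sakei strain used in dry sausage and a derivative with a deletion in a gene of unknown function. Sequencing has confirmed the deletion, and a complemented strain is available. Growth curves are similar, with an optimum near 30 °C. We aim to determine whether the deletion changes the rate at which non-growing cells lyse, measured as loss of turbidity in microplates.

Temperature will be crossed with detergent, and the strain contrast at 37 °C without detergent is designated a main comparison. An assay relying on Triton X-100 could conceal a membrane-dependent effect, because the detergent permeabilizes both strains. An assay relying on plain buffer at 30 °C could yield too little lysis to expose one.

1. At least three independent cultures of each strain will be grown to an OD600 of approximately 0.6.
2. Cells will be collected at 5,000 × g for 15 minutes at 4 °C, washed once in 50 mM potassium phosphate, pH 7.0, and resuspended in that buffer to approximately 0.7.
3. Each suspension will be tested with no detergent and with 0.05% Triton X-100, on both a 30 °C plate and a 37 °C plate. If capacity is limited, optional controls will be removed first and both 37 °C arms retained.
4. OD600 will be recorded at 15-minute intervals, and recording will be prolonged if lysis remains slight.
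5. Percentage lysis will be 100 × (1 − ODt/OD0), where ODt and OD0 are blank-corrected values at time t and time zero.
6. Strains will be compared within each condition, allowing for either direction of effect and treating the culture as the replicate. The experiment will be repeated on a separate day.

Any condition in which both strains barely lyse will be reported as uninformative. Agreement in Triton will not override a reproducible difference without it. That pattern, together with equal halos on killed Micrococcus agar, will be provisionally interpreted as membrane-related. A difference persisting in Triton will direct attention to hydrolases or the cell wall. Attribution to the gene will require the complemented strain to recover parental behaviour in the discriminating condition.

Support for this design is limited to one Lactococcus strain family, so a pilot will check that warming increases lysis in L. sakei. Conclusions will apply to buffer, and behaviour in sausage will need separate testing.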